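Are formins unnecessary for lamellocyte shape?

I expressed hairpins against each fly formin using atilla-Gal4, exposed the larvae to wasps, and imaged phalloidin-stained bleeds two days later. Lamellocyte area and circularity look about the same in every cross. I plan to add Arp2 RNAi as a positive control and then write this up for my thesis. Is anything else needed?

Writing that now would wrongly dismiss Frl, a formin whose depletion turns lamellocytes stellate. Your driver comes on late and may be too weak to clear it. Switch to Tep4-Gal4, usually filed under prohemocytes but also stronger than atilla-Gal4 in lamellocytes themselves. Replace Arp2 with Rac2 or Cdc42 as your control, because these cells look normal after Arp2/3 or WAVE knockdown. Then immunostain for Frl, which should fade in lamellocytes and remain in surrounding plasmatocytes. Depletion of the other formins needs its own check before you call them unnecessary.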